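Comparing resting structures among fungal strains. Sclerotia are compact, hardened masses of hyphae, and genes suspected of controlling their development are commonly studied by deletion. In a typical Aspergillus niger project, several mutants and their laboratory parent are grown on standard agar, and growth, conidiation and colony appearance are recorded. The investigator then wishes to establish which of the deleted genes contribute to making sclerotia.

The usual approach is to inspect the existing growth plates. However, the laboratory parent makes essentially no sclerotia there, so even a completely defective mutant looks normal. The trait must be induced on plates of its own.

Prepare agar containing 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100 per litre. The base is critical, since the detergent fails on Aspergillus minimal and complete media. Spread 25–100 conidia per 9 cm plate and incubate at 30°C under consistent lighting. Matching detergent-free plates reveal spontaneous formation.

On day 6, examine colony margins under a stereomicroscope. Divide the sclerotia on well-separated colonies by the number of those colonies. Look again on day 14 to separate delay from absence.

Include the parent on the same batch in about three independent runs. A mutant's zero counts only when the parent responds and the mutant grows adequately. The evidence is qualitative, so establish expected counts from your own parent. Describe any effect as one on Triton-induced formation, which does not demonstrate fertility.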